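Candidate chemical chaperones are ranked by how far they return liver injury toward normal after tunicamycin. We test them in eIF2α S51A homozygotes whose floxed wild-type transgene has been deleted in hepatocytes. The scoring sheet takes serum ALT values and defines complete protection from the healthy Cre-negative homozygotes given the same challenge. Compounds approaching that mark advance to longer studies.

1. Define complete protection using challenged Cre-negative heterozygous littermates carrying the transgene. Rescued homozygotes retain competing mutant protein and can die from normally tolerated stress, so benchmarking against them may flatter weak compounds.
2. Calculate protection as (vehicle ALT − compound ALT)/(vehicle ALT − heterozygote ALT), sampling everyone before the frailest group deteriorates, since deaths bias the ranking.
3. Report Cre-negative homozygotes separately. Evidence across lines is sparse, so restore them as the benchmark only if a full-duration pilot shows signaling, injury, and survival equal to those of heterozygotes.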